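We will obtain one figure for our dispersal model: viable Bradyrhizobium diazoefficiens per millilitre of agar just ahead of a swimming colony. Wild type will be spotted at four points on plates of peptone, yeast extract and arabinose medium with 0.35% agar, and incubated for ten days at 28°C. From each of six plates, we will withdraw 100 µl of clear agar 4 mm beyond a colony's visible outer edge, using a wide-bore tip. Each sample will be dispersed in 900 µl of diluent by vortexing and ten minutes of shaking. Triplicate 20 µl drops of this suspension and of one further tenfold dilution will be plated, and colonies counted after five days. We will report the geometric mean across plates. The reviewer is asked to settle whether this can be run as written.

Let's start with recovery. Agar at 0.35% is soft enough to pipette and break up, so vortexing and shaking should disperse the cells reasonably well. Five days is plausible for counting this slow grower, and six plates give us proper replication. Neighbouring colonies could interfere, but we can sample on their outward sides.

Should we expect the clear agar to be nearly empty? A cell swimming ahead of the crowd finds fresh peptone, yeast extract and arabinose, so it keeps dividing. We only see its descendants once they reach something like ten million per millilitre, as a typical threshold. The visible edge therefore marks where cells become dense enough to see, and the population can extend well beyond it. Our sample is not a point, either. Assuming agar 4 mm deep, 100 µl occupies a cylinder almost 3 mm in radius, so we may draw material from quite near that edge.

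Chemotaxis could sharpen the front and leave few cells out there, so we cannot predict the density. What we can work out is the range we could count. Our most dilute suspension is a hundredfold dilution, and a 20 µl drop typically resolves about 30 colonies. That puts our ceiling near 150,000 cells per millilitre of agar, far below visible turbidity. Perfectly clear agar holding a million per millilitre would give 200 colonies per drop, probably merging. We would discover that five days later, with the original front gone, and dropping the crowded samples would bias our geometric mean downwards.

So we should not run it quite as written. Overcrowding is only a risk, but we can be confident that two dilutions leave a plausible range uncovered. We keep both, add three more tenfold steps to reach one in 100,000, and count whichever gives separate colonies.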